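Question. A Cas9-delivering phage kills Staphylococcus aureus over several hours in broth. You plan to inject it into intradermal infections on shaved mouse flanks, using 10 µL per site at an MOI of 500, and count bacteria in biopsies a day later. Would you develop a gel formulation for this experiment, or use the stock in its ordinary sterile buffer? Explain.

Model answer. A tiny volume is carrying a treatment that the target cells must spend hours putting into effect. Such a treatment is vulnerable if that volume is the cells' main source of water. On the skin surface, buffer disappears in about 15 minutes and Cas9 phage can fail to kill, probably because the drying bacteria stop expressing the payload. That is the reason for applying surface doses in hydrogel.

These bacteria, however, are within the dermis, where tissue fluid keeps them moist whatever the vehicle, and where injected Cas9 phage does kill. Use the ordinary buffer, inject non-targeting phage in the same way, and report the difference in mean log₁₀ CFU.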